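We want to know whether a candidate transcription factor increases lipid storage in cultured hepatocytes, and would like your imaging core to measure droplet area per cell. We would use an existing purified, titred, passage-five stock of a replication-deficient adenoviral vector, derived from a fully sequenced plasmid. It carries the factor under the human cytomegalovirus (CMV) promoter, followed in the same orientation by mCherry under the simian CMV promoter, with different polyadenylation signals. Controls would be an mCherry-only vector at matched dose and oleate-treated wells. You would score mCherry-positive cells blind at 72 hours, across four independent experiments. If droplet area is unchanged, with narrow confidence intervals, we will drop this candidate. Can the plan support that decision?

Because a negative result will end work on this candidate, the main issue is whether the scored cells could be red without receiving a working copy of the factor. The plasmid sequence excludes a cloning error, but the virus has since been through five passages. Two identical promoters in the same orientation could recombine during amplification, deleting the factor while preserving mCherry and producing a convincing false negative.

These two are not identical, but they share ancestry and enhancer motifs, so I have to consider whether partial similarity is enough. Even an uncommon deletion could spread if losing the factor helped the virus grow. Nothing listed would expose it, because the resulting particles would still be purified, titred and scored as red cells. The distinct polyadenylation signals are irrelevant to an exchange between the promoters.

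Reasoning identifies that route without giving its frequency. What has been observed experimentally is that human and simian CMV promoters can recombine easily, almost eliminating the gene between them in fewer passages than this stock has had. That knowledge rests on little data, so it does not prove this stock is damaged, but it makes mCherry an unsafe stand-in for the factor. Narrow intervals might simply describe two vectors that have become effectively the same.

I would not drop the candidate on this plan. First use digital PCR to compare the factor-to-backbone ratio in the passage-five virus with that in the plasmid. A substantial shortfall means rebuilding with unrelated promoters, such as CMV and EF1α, and testing the new stock likewise. Once the gene is shown to be retained, the proposed imaging can go ahead.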